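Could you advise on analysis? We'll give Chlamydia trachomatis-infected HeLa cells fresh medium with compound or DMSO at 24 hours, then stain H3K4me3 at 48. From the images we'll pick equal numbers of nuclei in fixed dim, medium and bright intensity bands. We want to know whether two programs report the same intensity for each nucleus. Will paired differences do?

All your wells get an intervention that can shift the readout, which matters whenever a handled control stands in for an undisturbed sample. In this infection, refeeding at 24 hours partly suppresses hypermethylation at 48. Someone measuring the phenotype's size would underestimate it, and would need untouched wells and preferably dosing into existing medium.

Your comparison, though, is between two readings of the same pixels. Refeeding may make bright nuclei scarcer, but you fill each brightness band deliberately, and their frequency never enters your answer.

Keep the medium change and use paired differences. Plot each nucleus's difference against its mean from the two programs, look for a trend with brightness, and report bias and limits of agreement, allowing for nuclei that share an image.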